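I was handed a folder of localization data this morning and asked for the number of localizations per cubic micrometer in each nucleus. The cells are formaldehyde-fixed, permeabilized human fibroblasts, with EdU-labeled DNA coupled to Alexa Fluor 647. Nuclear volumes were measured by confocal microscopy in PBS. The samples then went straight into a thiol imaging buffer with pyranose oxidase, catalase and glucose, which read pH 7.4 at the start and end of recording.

Can I use the PBS volumes as denominators? I would hesitate if these nuclei had been plunged into acid near pH 3.6, which can take away roughly 40% of their volume within minutes despite fixation. That is the reason for acidifying over hours with glucose oxidase when a dye needs low pH. But pyranose oxidase does not acidify, and this buffer stayed at 7.4. There was no acid step to shrink anything. I will divide each localization count N by its measured volume V and report N/V as usual.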